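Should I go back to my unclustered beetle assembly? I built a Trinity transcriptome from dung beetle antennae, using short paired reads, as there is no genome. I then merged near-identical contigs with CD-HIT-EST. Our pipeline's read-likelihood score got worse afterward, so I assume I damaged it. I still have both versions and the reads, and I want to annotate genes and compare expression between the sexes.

Best answer: That drop does not establish damage. If the score is RSEM-EVAL, it mostly tracks completeness, and its size penalty does not reliably weed out duplicates or misassemblies. Useful clustering can worsen it while improving TransRate, which prefers correct, nonredundant contigs but goes easy on fragments. Whichever you consult alone will largely dictate your answer.

Cut both versions at 200 bases and give both scorers the same reads. Then measure what you actually removed. Did duplicated BUSCOs and TransRate's uncovered-base fraction fall? Did complete BUSCOs hold steady, along with the number of known proteins spanned almost end to end by a single contig?

If both answers are yes, keep the clustered version and report both scores with your reasoning. If whole genes vanished, cluster less aggressively and reassess. Either way, look at contigs that hit unrelated proteins, because false joins can survive clustering.

Not every lab sees the scores split, so let your own comparison show whether they do. This is a working rule, and its benefit to expression estimates is untested.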